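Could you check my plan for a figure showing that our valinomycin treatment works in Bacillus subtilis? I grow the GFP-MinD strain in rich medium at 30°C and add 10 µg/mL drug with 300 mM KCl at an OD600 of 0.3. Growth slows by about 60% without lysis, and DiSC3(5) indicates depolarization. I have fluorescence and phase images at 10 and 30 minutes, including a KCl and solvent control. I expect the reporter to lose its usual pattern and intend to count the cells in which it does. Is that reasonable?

Yes, go ahead. Expecting a protein to leave its sites upon depolarization is misleading when it binds without the membrane potential and follows fluid membrane domains. MurG appears to be such a protein: valinomycin clusters those domains, so it stays on the membrane in large foci beside surviving small ones. Your reporter is MinD, which needs the potential for normal membrane binding, so loss of its pattern is the right thing to expect and count.

1. Exclude cells that have lost phase density.
2. Check that the KCl and solvent control retains fluorescence at the poles and septa.
3. With sample names hidden, score each cell as normal or delocalized. Count both diffuse and irregularly spotty signal as delocalized.
4. Divide delocalized cells by all scored cells for each culture and time point, and plot treated cultures beside their controls.

Show the DiSC3(5) trace in the same figure, because MinD also responds to some drugs that do not depolarize. If the two readouts agree, you can report that the treatment depolarizes your cells.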